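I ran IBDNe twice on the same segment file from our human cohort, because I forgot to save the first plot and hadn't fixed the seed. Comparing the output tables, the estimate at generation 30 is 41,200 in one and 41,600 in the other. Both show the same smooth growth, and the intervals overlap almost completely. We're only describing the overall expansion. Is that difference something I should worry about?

No. A difference of 400 is about 1%, which is ordinary variation between runs because IBDNe uses random numbers in its fitting and bootstrapping. With the same shape and almost identical intervals, both runs support the same account of expansion.

Use either run, taking the plot and any quoted numbers from that one table. You could report roughly 41,000 at generation 30, along with its confidence interval. Keep the log with the output, and set the seed parameter in future runs.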